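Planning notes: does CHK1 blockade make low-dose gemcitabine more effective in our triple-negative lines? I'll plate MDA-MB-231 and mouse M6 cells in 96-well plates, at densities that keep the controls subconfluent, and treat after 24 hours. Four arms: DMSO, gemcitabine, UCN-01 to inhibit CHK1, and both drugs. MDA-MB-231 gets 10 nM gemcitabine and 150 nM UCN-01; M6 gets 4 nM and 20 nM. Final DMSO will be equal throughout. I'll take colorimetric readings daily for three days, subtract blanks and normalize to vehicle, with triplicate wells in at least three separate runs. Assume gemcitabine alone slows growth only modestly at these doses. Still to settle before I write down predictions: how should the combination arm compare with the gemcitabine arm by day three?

Gemcitabine depletes deoxynucleotides and is incorporated into DNA, stalling replication forks. At low doses, cells largely cope because CHK1 stabilizes those forks, restrains new origin firing and delays mitosis. UCN-01 removes that protection, so tolerable replication stress becomes fork collapse, DNA breakage and cell death. Three days covers roughly two or three cycles, enough for most cells to enter S phase under treatment.

UCN-01 also inhibits other kinases, including PKC and PDK1, particularly at the higher dose. To overturn the prediction, those effects would have to protect cells, for example by holding most of them in G1. That is unlikely at 20–150 nM in lines with defective p53 checkpoints, while CHK1 is inhibited in this range. Any toxicity of its own will show in the UCN-01 arm. Claiming that CHK1 alone is responsible would take a knockdown or selective inhibitor, but the expected comparison is unchanged.

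The prediction is that the combination will give a clearly lower signal than gemcitabine alone in both lines by day three. The gap should be small on day one and widen thereafter. The combination should also fall below the product of the two single-drug fractions. For example, if gemcitabine leaves 80% of the vehicle signal and UCN-01 leaves 85%, a value well under 68% across the independent runs indicates potentiation.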